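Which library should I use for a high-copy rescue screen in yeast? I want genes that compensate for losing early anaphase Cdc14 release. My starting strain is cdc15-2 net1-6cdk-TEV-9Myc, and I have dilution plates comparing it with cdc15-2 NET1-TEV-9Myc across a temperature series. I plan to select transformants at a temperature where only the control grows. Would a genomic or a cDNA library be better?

Remake net1-6cdk without the tag before choosing either library. Your screen assumes that the substitutions make cdc15-2 sicker. That is reported for the Myc fusion, but the untagged allele improves its growth, so you could end up selecting rescuers of a tag-dependent defect. Your control would overlook this if the tag matters only on mutant Net1. Transfer just the substitutions scarlessly, verify the full gene, and recross. Support for this reversal is partly unpublished, so plate tagged and untagged pairs together to see whether there is any defect left to rescue.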